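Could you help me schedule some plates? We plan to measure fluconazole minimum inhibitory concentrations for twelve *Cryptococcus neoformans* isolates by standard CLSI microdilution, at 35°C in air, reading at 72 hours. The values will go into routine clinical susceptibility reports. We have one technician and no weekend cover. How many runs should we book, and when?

That depends on whether one set of conditions is enough. Comfortable tests can understate effects that emerge under real demands, much as well-fed hamsters in the cold take months to hibernate while hungry ones start far sooner.

Here, tissue-like 5% CO2 makes *Cryptococcus* more susceptible to triazoles, and can reveal a fatty acid synthesis inhibitor that looks inactive in air. That matters when someone might abandon a candidate drug.

Your isolates may well shift too, but clinical reports require the value under standard conditions, so no shift could change what you report. Book one run in air, with your usual growth controls and quality-control strains. Inoculate on Monday and read on Thursday.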